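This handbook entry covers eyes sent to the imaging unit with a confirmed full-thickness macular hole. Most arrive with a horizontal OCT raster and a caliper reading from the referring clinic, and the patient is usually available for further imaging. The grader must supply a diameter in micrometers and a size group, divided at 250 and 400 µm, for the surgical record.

1. Rescan with about 24 radial sections centered manually on the hole. Its size is defined in its widest meridian, which is off-horizontal about three quarters of the time, so referral rasters tend to read low.
2. Give the other eye a fixation target and reject decentered scans, because they can exaggerate ovality.
3. In the 1:1 µm display, choose the widest meridian and measure its narrowest gap, parallel to the pigment epithelium and avoiding any operculum. This waist is the minimum linear diameter.
4. Divide the perpendicular gap by that value. A ratio near one means the hole is round and direction matters little.
5. If rescanning is impossible, record the raw value, scan mode and probable group. Add 45 to 50 µm when judging the group from a standard raster, since holes just under a cutoff often belong above it. Dense volumes probably lose less, so flag their borderline holes as possibly larger.
6. Leave radial readings and round holes unadjusted, since they lack this bias. Keep raw horizontal values for protocols or trial comparisons that depend on them.
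7. Average the radial-minus-horizontal differences in eyes scanned both ways here, because the allowance has limited support and may differ on our device.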